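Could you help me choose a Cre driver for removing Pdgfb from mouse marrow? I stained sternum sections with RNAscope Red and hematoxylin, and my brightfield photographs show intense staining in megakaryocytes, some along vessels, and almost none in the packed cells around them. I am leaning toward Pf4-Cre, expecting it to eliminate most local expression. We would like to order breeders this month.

Hold the order until you have viewed those slides through a TRITC/Cy3 filter. Your choice assumes that the surrounding cells are negative, but their dense, blue nuclei can conceal red dots while megakaryocytes stay prominent. The existing red product is fluorescent and may reveal sources that Pf4-Cre would leave intact.

Take matched brightfield and fluorescence photographs, using the former for cell boundaries and the latter for counting. Leave border dots unassigned, and discount diffuse glow or spots that also shine green. Photograph a dapB section identically and choose cutoffs that pass under 1% of its cells. Accept a cell as "not detected" only if it misses those cutoffs and your positive control worked.

Support for this masking effect is only qualitative, so check what share of fluorescence-positive cells you originally missed in each class.

If signal remains concentrated in megakaryocytes, your driver is a reasonable candidate. If many small cells are positive, identify them with markers, then consider a broader driver or narrow your question to megakaryocyte-derived Pdgfb. Brightness alone cannot establish the main source.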